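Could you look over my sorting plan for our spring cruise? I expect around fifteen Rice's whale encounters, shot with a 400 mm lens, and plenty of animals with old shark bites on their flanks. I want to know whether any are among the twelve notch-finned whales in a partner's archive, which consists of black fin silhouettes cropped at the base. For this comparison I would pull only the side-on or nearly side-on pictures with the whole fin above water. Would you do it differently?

Your selection is the right one. Sorting by angle becomes costly when a whale's identity rests on its body, because the hollows left by healed cookiecutter bites can be easy to read in oblique pictures. Your partner's archive holds only silhouettes, however, so even a superb picture of a flank scar has nothing to be compared with. The evidence is all in the outline, and a strongly turned fin is foreshortened, which changes its apparent shape and that of its notches.

1. Group the pictures by encounter and animal.
2. Pull those in which the entire fin is visible and square to the camera, or only slightly turned.
3. From these, choose the sharpest, with good contrast between fin and background.
4. Compare each with the twelve silhouettes, using overall shape and the position and form of the notches.
5. Have a colleague examine every candidate, and accept it only if you both agree and a conspicuous feature is shared.

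Go ahead with the side-on set for this comparison.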